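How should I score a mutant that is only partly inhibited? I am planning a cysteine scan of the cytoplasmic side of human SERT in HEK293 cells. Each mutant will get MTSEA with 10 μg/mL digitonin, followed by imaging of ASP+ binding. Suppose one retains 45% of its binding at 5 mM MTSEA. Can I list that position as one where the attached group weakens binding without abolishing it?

Not yet, because that 45% could be transporter the reagent never reached. For Cys277 of rat SERT in HeLa cells, 10–15 μg/mL digitonin leaves about half of binding at 5 mM MTSEA through incomplete modification, whereas 25 μg/mL allows complete inhibition. Your cells and positions may need a different dose, so titrate it.

Run MTSEA curves from 1 μM to 5 mM at your current digitonin dose and two higher ones, such as 25 and 40 μg/mL. Treat for five minutes at 22 °C and wash. Add 10 μM ASP+ for five minutes, rinse quickly three times, and measure fluorescence at the membrane only. Uptake is unsuitable because permeabilization can all but eliminate it.

Subtract the signal with 10 μM fluoxetine, and normalize to MTSEA-free cells at each detergent dose. Include the parent lacking your cysteine, since it can be inhibited too.

Choose the lowest dose giving maximal inhibition with specific binding preserved. Score the mutant as partial only once neither more digitonin nor more MTSEA deepens the inhibition.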